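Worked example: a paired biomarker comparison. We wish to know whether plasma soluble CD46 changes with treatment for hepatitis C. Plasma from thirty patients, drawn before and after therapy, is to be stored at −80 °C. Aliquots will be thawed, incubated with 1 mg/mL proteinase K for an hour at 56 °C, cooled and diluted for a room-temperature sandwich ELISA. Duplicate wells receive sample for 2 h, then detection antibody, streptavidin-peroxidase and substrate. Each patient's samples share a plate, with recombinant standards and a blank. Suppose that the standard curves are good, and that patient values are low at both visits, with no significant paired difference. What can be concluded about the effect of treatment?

Low values at both visits make me wonder what happened to every patient sample that didn't happen to the standards. Freezing and thawing come to mind first, along with plasma proteases. But soluble CD46 consists largely of compact, disulfide-bonded domains, plasma is rich in protease inhibitors, and storage at −80 °C with one thaw is gentle. I wouldn't expect that to remove most of the signal.

Proteinase K is another matter. At 1 mg/mL for an hour at 56 °C, it is a large dose of a broad-specificity protease working near its best temperature, and I can't count on plasma inhibitors to contain it. CD46 is a protein, and a sandwich assay needs two epitopes to survive on one connected molecule. Glycans and disulfides may protect some fragments, but I would expect most detectable CD46 to be destroyed.

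I also see no inactivation step. Cooling and dilution only slow the enzyme, so it has another two hours to attack the capture antibody and blocking protein in the sample wells. Standards in clean diluent escape all this, which explains the good curves. Pairing can't recover a difference once both signals have been erased.

I can therefore conclude nothing about treatment, because the low readings most likely reflect digestion. I would rerun untouched aliquots without the proteinase K or heating, using appropriate precautions for hepatitis C plasma. Spiking recombinant CD46 into plasma and comparing recovery with and without digestion would confirm the cause. Inhibiting the enzyme afterward would protect the plate but wouldn't restore the analyte.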